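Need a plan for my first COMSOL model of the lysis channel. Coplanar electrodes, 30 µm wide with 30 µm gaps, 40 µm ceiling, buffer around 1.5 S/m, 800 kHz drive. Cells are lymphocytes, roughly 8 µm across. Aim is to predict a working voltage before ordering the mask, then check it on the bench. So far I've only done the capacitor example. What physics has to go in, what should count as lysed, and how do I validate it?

Start with a 2D slice using Electric Currents in the frequency domain: 1.5 S/m, relative permittivity 78, insulating walls and finely meshed electrode edges. Omit the cells, solve at 1 V peak and scale. Then add Laminar Flow and Heat Transfer, including the substrate, because this buffer heats considerably.

Count cells as lysed at about 1 V across the membrane. Schwan's equation gives 1.5 × radius × field, times roughly 0.9 at 800 kHz, so you need around 1.9 kV/cm peak. Require that along paths near the ceiling, where the field is weakest, and bracket with 0.5 to 1.5 V.

Put several gap widths on the mask. On the bench, check impedance first, then sweep measured pad voltage at fixed flow, counting intact cells against a zero-volt control. Keep the cells moving, since negative dielectrophoresis can park stationary ones over the weak-field electrode centres and inflate the apparent threshold. Repeat at a second speed, as faster flow usually needs more voltage. Calibrate the threshold on one gap and predict the others at the same speed.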